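Whatever we add to observe living cells may also act on them.

Yeast researchers follow prion aggregates with a tagged fragment of the prion protein. The fragment can erase a mutation's effect on aggregate size, possibly by recruiting the chaperones that break aggregates up, so the mutant looks ordinary.

Microbiologists follow metal export by loading bacteria with an isotope, then adding unlabelled metal. Too much overloads the cells and can slow the loss of isotope, possibly by inhibiting them or diluting it. Both assays shift their own readout.

Exercise.

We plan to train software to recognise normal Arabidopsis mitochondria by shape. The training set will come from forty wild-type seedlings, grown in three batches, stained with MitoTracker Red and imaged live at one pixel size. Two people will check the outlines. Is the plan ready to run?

Solution. All the examples share one additive, and agreement between batches cannot expose a shared disturbance. Like the fragment and the extra metal, the dye reaches the very thing being measured. Limited evidence shows that it makes Arabidopsis mitochondria look more elongated than protein markers do, though the cause is unsettled. The software could learn to call native shapes abnormally round.

The plan is therefore not ready, because reproducible stained shapes are not a normal baseline. Train on unstained plants carrying a matrix-targeted fluorescent protein. Since tags can also disturb cells, check that an outer membrane reporter gives similar shapes before fixing the training set.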